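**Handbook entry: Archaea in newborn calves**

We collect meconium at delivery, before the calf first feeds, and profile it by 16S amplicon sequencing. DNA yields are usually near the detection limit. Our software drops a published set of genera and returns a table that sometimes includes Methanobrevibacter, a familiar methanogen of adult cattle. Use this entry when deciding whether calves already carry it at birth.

1. Treat the detection as unverified. Methanogens can appear in extraction blanks, and contaminant lists overlook them because they derive mainly from bacterial work. Suiting the host proves nothing about origin.
2. Sequence collection, extraction, and no-template blanks with every sample primer set, even without bands, because bacteria-specific reactions cannot clear archaea.
3. Compare unfiltered counts and prevalence of exact variants, since genus names conceal different sources.
4. Investigate overlaps, because sample DNA can stray into blanks.
5. Report probable carriage only for recurring variants absent from controls, since abundance alone guarantees nothing.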